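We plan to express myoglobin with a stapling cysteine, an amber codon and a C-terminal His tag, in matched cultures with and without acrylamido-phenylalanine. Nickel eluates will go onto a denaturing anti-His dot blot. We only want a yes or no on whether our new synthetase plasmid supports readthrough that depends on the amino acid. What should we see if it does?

**Best answer:** Background readthrough with natural amino acids is the usual concern, but your unsupplemented culture controls for that.

You are also purifying a reactive molecule before measuring it, so handling could change which bonds it forms. With this electrophile, tagged and nickel-purified myoglobin can form dimers and oligomers, for unknown reasons, making good staple sites look poor.

That only misleads you if your answer depends on how much is monomeric. Yours depends on whether ribosomes reached the tag, and a chain in an oligomer has been read through just as surely as a free one. Linking chains cannot create tags in the control.

Go ahead with the nickel purification. Expect a clear spot with the amino acid, and a faint spot or none without it.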